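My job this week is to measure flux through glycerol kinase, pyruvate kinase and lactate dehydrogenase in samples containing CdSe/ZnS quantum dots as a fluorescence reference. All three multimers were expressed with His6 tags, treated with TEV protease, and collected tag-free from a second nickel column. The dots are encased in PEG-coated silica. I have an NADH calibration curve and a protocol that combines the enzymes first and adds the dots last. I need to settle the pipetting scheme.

I will make one enzyme master mix and divide it among the wells, since consistent enzyme ratios matter most here. The dots can go in last, as written.

I would reconsider if His6-tagged multimers could reach a ZnS surface and cross-link the particles. In that setting, binding is fast and tight, and adding enzymes in pathway order about 10 minutes apart can give more flux than premixing. Even then, findings differ between labs, and I would check it side by side.

My enzymes have lost their tags, however, and the ZnS is buried under silica and PEG. They have no way to build those clusters, so spacing out the additions would only cost time and add pipetting error.

I will keep the two coupling enzymes in excess, supply ATP, phosphoenolpyruvate and NADH, equilibrate the plate, and start with glycerol. Triplicate wells and a blank without glycerol will give me corrected slopes, which I can convert to flux with the calibration curve.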